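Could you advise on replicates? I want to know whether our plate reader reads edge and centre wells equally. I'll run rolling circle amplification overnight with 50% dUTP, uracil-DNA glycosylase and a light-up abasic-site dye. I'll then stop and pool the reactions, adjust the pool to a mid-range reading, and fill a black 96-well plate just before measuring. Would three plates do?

Edge evaporation is the usual worry, but your wells will be freshly filled.

What catches my eye is the heavy dose of one ingredient, since a step driven hard can return less of what you want. Prolonging hot guanidine lysis of blood spots overnight, for example, can make scarce malaria DNA undetectable, for unknown reasons. In your reaction, high dUTP fractions lead for roughly 100 minutes, while those below about 2% end brighter, so your product may well be dimmer than it could be.

To distort your comparison, however, that loss would have to differ between wells or leave too little to measure. Every well gets the same pool at a readable level, so it cancels from the ratio.

Keep your recipe and start with three plates. Fill each in a different random order so that pipetting drift cannot mimic a position effect, and compare the edge and centre means.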